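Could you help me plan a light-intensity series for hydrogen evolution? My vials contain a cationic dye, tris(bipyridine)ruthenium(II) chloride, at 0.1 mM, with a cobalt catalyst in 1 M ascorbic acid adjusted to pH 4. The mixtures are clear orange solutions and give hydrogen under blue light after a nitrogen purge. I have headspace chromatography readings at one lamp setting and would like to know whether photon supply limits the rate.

Measure initial hydrogen rates at four or five light intensities, keeping your present mixture unchanged. Use neutral density filters so that the spectrum stays the same, and measure the irradiance at the vial position.

A clear solution would be a warning with a flexible cationic dye that only becomes emissive and reactive when packed into particles. Concentrated ascorbate can keep such a dye dissolved, and it then needs an anion such as iodide to assemble it. Your ruthenium complex has a long-lived excited state as a dissolved molecule, so there is no reason to add an aggregating salt.

Prepare triplicate vials from one stock, with identical liquid volumes, stirring and temperature. Include a dark vial and one without cobalt. Sample early, convert peak areas to moles with a gas calibration, and fit the linear part of each time course. Then plot rate against irradiance. A proportional rise indicates that photon supply limits the rate, while flattening suggests that another step, such as catalyst turnover, is becoming limiting.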